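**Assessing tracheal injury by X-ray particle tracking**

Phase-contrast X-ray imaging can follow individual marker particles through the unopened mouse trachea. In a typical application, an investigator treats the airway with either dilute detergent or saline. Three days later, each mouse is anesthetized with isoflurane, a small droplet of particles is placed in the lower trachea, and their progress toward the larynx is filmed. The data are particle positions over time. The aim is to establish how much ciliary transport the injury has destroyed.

This measurement should be made immediately after euthanasia. In a living mouse, the particles are moved by expired air as well as by cilia, even without coughing. An airway stripped of ciliated cells may still clear tracer at about half the normal rate, and one with immotile cilia at about four fifths. Once breathing stops, both fall to nearly zero, while a warm, healthy airway retains most of its transport.

No fixed correction can rescue the live films. Airflow dominates where cilia have failed but contributes little extra where they work, so the two effects do not simply sum. Nor does a shared anesthetic cancel the error, since slower breathing mainly reduces clearance in the injured group.

The procedure is as follows.

1. Give a ketamine/xylazine overdose before introducing any particles. Confirm death and leave the airways intact.
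2. Proceed at once, using the same short delay for every animal.
3. Hold the body level and at 37°C, including on the imaging stage, and fix a position marker in the field.
4. Slowly deliver about 150 nL of particle suspension near the bifurcation without scraping the lining.
5. Begin filming within about 30 seconds and continue for 15 minutes.
6. For each mouse, plot mean displacement toward the larynx against time, including stationary particles. Fit the initial slope over a window chosen from the control curves.
7. Calculate retained transport as 100 × injured slope/saline slope, using euthanized animals for both terms.

The supporting evidence comes from small liquid deposits in proximal airways, and laboratories do not all agree. Validate the approach on your instrument by confirming that healthy transport largely survives euthanasia and that known immotile airways show almost none. If healthy airways are sluggish, examine temperature, timing and cannula technique. An intermediate result should not be assumed proportional to the number of working cilia.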